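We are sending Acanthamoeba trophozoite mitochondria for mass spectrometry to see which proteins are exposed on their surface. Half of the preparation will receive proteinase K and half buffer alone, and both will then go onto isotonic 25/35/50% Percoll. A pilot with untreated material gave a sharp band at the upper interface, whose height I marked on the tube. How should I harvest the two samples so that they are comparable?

The natural choice is to draw both samples at your mark, but that could compare mitochondria with mostly leftover membranes. Many proteins would then seem protease-sensitive simply because you missed the organelles. Expect the control at 25%/35% and the digested mitochondria at 35%/50%. Proteolysis probably releases light fragments of other organelles that otherwise hold them up.

Spin the tubes together in swinging buckets for 60 minutes at about 42,000 g and 4 °C. Take roughly 2 mL from both interfaces of each by side puncture, giving four separate fractions. Wash each with 12 mL of isotonic buffer, pelleting at 15,000 g for 10 minutes.

Locate the mitochondria with a matrix marker, since surface markers may be digested. Probe for contaminants too, and verify that an intermembrane-space protein survived. Submit each tube's main mitochondrial fraction wherever it lies, as the shift has not been established beyond one strain. Remember that proteins missing after treatment may belong to shed membranes, so confirm surface candidates independently.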